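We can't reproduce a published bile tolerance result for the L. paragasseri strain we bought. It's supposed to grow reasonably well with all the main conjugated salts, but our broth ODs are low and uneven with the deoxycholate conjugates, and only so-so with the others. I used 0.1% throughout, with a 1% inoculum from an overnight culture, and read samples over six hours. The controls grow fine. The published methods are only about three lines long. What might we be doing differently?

My best bet is that your assay is harsher than theirs. Deoxycholate conjugates are among the most inhibitory, 0.1% is about 2 mM, and six hours from a stationary inoculum may show mostly lag. Growth in the paper could mean a lower dose, a 24 hour reading or colonies on agar.

I'd check these in order:

- Dose and timing may differ. Try 0.025, 0.05 and 0.1%, reading through 24 hours and again at 48. Check whether their units were mM or percent.
- Your GDCA cultures may be setting. At 0.1%, GDCA can gradually gel GAM, making samples unrepresentative, so they may have used less. How widely this happens is uncertain, so tilt and pipette tubes hourly, with and without cells. In GAM, start with 0.05% GDCA. TDCA and the cholate conjugates can usually stay at 0.1%, so gelling is unlikely to explain those results.
- Your medium may become more acidic. MRS starts near pH 6.2 and falls quickly, making glycine conjugates more toxic and precipitating GDCA. Try GAM with the lower GDCA dose, or MRS with 100 mM MOPS at pH 7.
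- Bile salt hydrolase, common in this species, may be releasing deoxycholic acid, which is toxic and can precipitate, giving uneven ODs. Suspect this if your TDCA broths actually develop precipitate, since TDCA itself stays soluble in acid. If so, use lower doses and plate counts.
- The inoculum or atmosphere may differ. Start log-phase cells at OD 0.05 in prewarmed, reduced medium, and incubate anaerobically at 37°C.
- The reagents may differ. Use fresh, filter-sterilised stocks of high-purity sodium salts, added after autoclaving.

The quickest way to separate these is one run with GDCA and TDCA at those three doses, in your current and buffered medium, with bile-free controls and matched blanks. Measure pH and viable counts at 0, 6 and 24 hours, and look for sediment or stringiness before sampling. If a tube thickens, discard both its ODs and counts and lower the dose. Late recovery points to lag, rescue by buffer points to pH, and rising counts with erratic OD point to a measurement problem. A blank acidified to the final culture pH will reveal precipitation from acid alone.

Meanwhile, ask the authors for their medium, doses, incubation time and definition of growth, and confirm the strain accession matches yours. If broth remains erratic, or gels at a GDCA dose you need, spot serial dilutions on MRS bile agar and compare counts with plain agar after 48 hours anaerobically, and again at five days.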